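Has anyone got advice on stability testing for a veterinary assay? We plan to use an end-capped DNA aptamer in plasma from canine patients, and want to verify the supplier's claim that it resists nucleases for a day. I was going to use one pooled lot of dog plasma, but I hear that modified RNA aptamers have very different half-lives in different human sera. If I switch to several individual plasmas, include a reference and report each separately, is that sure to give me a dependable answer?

No, it isn't a certainty, but it is an inexpensive check and I would run it.

What you heard is right. RNA aptamers with extensive 2′-O-methyl and 2′-fluoro modification have half-lives more than tenfold apart in mild and reactive human sera. One that survives a day in the first is half gone in minutes to a couple of hours in the second. That might reflect the people who gave the blood, or how the samples were prepared, kept or contaminated. For capped DNA in dog plasma, a comparable spread is plausible enough to look for, and a single pool cannot display it.

1. Gather your pooled lot and plasma from at least three individual dogs. Use the anticoagulant your assay will use, match the handling and avoid heat inactivation.
2. Choose a reference DNA aptamer with similar caps, carrying polyethylene glycol only if yours does. It shows whether a plasma is hard on both molecules or only on yours. Outlasting it does not verify the supplier's claim.
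3. Incubate each aptamer in each plasma in duplicate at 37 °C.
4. Take samples immediately, after 15 minutes, and after 1, 4 and 24 hours. The early ones let you measure fast decay that an overnight sample would show only as an empty lane.
5. Quantify the full-length fraction on a denaturing gel and estimate when it reaches half. If it never does, report a minimum of 24 hours. Two such minimums cannot tell you which aptamer is tougher.

If one plasma is unusually destructive, see whether that recurs in fresh draws, ideally including the same dog, before buying a redesigned aptamer.

Then let the results settle your routine. If the half-lives match, use the pool, accepting that a few dogs may not include the occasional harsh sample. If they are severalfold apart, try keeping the individual plasmas, check whether the order of the two aptamers holds, and judge the supplier's claim plasma by plasma.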